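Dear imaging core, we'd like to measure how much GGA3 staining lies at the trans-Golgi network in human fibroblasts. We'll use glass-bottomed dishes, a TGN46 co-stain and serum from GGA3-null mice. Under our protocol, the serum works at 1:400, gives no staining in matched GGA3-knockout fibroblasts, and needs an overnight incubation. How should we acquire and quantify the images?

Assigning fluorescence to one of several related proteins can be risky, because serum from a knockout animal may still bind the relatives. Where the target is sparse, a plentiful paralog such as GGA1 could light up the same compartment. But that signal would survive removal of GGA3, and yours vanishes in matched knockout cells under the protocol you'll be using. You can therefore treat this as standard colocalization.

Keep your staining conditions, and collect confocal stacks with sequential channels and no saturated pixels. Subtract background, draw a mask from TGN46, and report the GGA3 intensity inside it as a fraction of each cell's total.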